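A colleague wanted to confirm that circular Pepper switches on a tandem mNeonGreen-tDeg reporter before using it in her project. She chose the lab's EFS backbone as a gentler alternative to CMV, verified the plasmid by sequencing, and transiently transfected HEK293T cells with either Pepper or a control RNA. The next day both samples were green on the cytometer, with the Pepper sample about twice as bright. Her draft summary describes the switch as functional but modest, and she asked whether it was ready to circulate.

The summary should wait, because her negative control is glowing. A tDeg reporter stays dark only while destruction keeps pace with synthesis. Although gentler than CMV, EFS can still be too strong in this setting, and twofold is about what it should be expected to give.

She should move the insert to UbC, where roughly tenfold is a reasonable expectation, and build a miniCMV version alongside it. Weaker is not always better, since miniCMV can limit the signal. Each version needs samples with and without Pepper, with comparable aptamer expression, read at her intended time. Activation is mean fluorescence with Pepper divided by mean fluorescence without it, with any autofluorescence subtraction declared. She should keep the highest ratio that combines a nearly dark control with usable brightness.

Overloaded degradation is an inferred explanation, so she should also compare transcripts by qRT-PCR. A working degron should remove around nine tenths of the fluorescence of an untagged reporter under the same promoter, and MG132 should partly restore it. Reducing the EFS plasmid dose might help, but needs testing.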